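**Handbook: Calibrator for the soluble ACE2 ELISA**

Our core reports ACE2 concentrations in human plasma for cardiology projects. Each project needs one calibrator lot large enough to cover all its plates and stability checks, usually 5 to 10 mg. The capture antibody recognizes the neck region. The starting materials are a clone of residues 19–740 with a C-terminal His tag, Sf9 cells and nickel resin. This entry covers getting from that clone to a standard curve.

1. **Introduce T371W before making any baculovirus.** This choice largely decides the size of the lot. Unmodified ACE2 is a zinc carboxypeptidase that can strip its own tag during culture, leaving abundant protein that nickel cannot capture. The mutation blocks the substrate pocket and allows about 10 mg/L.

2. **Retain the whole ectodomain.** Use a melittin signal peptide, residues 19–740, a TEV site, a short spacer and His10. The 19–615 fragment can be purified by a C-terminal tag, but our capture antibody would miss it.

3. **Leave EDTA out of the culture.** Chelation protects the wild-type tag, but limits recovery to 1 mg/L or less. Adding it to the mutant costs at least ninety percent of the yield.

4. **Blot pilot medium with anti-ACE2 and anti-His.** A strong ACE2 band with little His means trimming, whereas weakness in both suggests low expression. Repeat this whenever the host, linker or timing changes, since the expected yields rest on one design in Sf9 cells.

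5. **Infect at 2 million cells/mL with about 20 mL of P2 baculovirus per liter.** Collect at 96 hours, or at the pilot's peak of tagged protein, because only tagged molecules will be recovered.

6. **Filter the medium and load EDTA-resistant nickel resin.** Remove weakly bound contaminants with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole. Raise imidazole to 300 mM to elute.

7. **Characterize the lot.** Gel filtration with light scattering should indicate a dimer of roughly 160–175 kDa. Compare cleavage of a fluorogenic substrate with wild type, since the mutant keeps slight activity.

8. **Qualify the curve before reporting plasma values.** Determine the protein concentration, then run matched dilutions of mutant and a wild-type ectodomain reference. The curves should overlap, because unequal antibody recognition would bias every sample read from them.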